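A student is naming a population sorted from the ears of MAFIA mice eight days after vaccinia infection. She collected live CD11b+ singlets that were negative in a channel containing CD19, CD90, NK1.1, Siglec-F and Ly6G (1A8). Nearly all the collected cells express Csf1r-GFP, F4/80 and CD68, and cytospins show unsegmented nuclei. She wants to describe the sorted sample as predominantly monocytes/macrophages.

Most people would read the markers and morphology together and accept her label. Working through how cells reached her tube shows that this is right.

A stain reports every cell that carries its target. Among CD11b+ cells from inflamed skin, the number that look like macrophages is therefore a sum:

N = M + G + O.

Here M counts monocytes/macrophages, G counts Ly6G+ cells with the same appearance, and O counts other overlapping cells, such as some dendritic cells.

Requiring more features helps only if the unwanted cells lack them. Ly6G+ cells that are probably not monocyte-derived can have Csf1r-GFP, F4/80, CD68 and a mononuclear shape together, so demanding all four does not remove G. Waiting does not remove it either, because these cells can accumulate after monocytes. Trouble arises when a CD11b+ gate admits them unrecognized.

Her exclusion channel, however, contained the Ly6G-specific antibody 1A8. Those cells never entered the collection tube, so G is effectively zero and N = M + O. Siglec-F also removed eosinophils. The usual reading applies, and she can proceed in four steps.

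1. She sets the F4/80 and CD68 boundaries with her routine fluorescence-minus-one controls, and the GFP boundary with reporter-negative cells.
2. She divides the number of triple-positive cells by the number of sorted cells analysed and multiplies by 100, separately for each mouse.
3. She presents those percentages with the cytospins and the complete sorting gates, making clear that the denominator is the sorted sample.
4. She writes, "The sorted cells were predominantly monocytes/macrophages."

The word "predominantly" allows for some remaining dendritic cells. Her claim concerns only the cells she collected, and it needs no further experiment.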